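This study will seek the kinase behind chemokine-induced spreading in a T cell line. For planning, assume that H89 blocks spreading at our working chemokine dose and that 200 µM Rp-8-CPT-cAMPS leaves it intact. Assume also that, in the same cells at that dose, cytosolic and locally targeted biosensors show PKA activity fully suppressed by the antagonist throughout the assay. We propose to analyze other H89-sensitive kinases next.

Rationale. Disagreement between these inhibitors can mislead when the antagonist's effect on PKA during stimulation is unknown. In CEM cells, for example, Rp-8-CPT-cAMPS spares PKA-dependent deformation at high CXCL12 and partly inhibits it at roughly a third of the dose. Such cases call for a weaker stimulus before any off-target interpretation.

Here, the biosensors answer that concern directly. Cells spread while both global and local PKA activity are suppressed, at the very dose under study. H89's effect therefore points to another target, and a chemokine titration would not alter the next step.

Analysis. We will list the H89-sensitive kinases expressed in this line and test each with a chemically unrelated inhibitor and with genetic depletion. The primary outcome will be the chemokine-induced change in cell area, calculated from each treatment's unstimulated control, with independent experiments as the replicates. A candidate will advance when both interventions reduce that change without compromising viability.

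Decision. We will retain the working chemokine dose and proceed with the search among H89's other targets.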